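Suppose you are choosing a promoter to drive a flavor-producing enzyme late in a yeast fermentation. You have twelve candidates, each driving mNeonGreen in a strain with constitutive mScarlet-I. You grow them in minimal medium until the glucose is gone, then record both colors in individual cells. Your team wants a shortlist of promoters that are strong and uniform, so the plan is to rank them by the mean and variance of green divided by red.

Fluorescence depends on the pH around a protein as well as on how much protein there is. Once glucose runs out, some yeast cells become strongly acidic while others stay nearer normal. In the acidic cells, mNeonGreen fades and mScarlet-I holds up.

You would miss this from the usual pKa tables, where they look alike. In yeast, the reported values are about 5.4 and 4.0, respectively. Put those into the fluorescent fraction, 1 / (1 + 10^(pKa − pH)), and at pH 5 you retain about three tenths of the green and nine tenths of the red. Those are only estimates, but look at the consequence. A perfectly uniform promoter can appear weak and patchy, and your shortlist may just favor the cultures with the fewest acidic cells. Dividing by a control's median leaves both peaks in place. Reversing the colors reverses the error.

So, first and most important, have the candidates drive mScarlet-I, and confirm that each still responds to a known stimulus.

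Second, discard doublets and budding cells, and divide red height by forward-scatter height. You are letting size stand in for general expression, accepting that it misses some variation.

Third, test this in your own medium. Let constitutive controls for both colors exhaust their glucose. Red should rise with scatter, and red over scatter should give one peak. If constitutive green splits, you cannot blame a similar split on your candidate.

Fourth, include pHluorin2 in the red strains, keeping the overlapping mNeonGreen out. Divide its green emission under violet excitation by that under blue. Low means acidic.

Fifth, sample about four and eight hours after exhaustion, fit a two-component Gaussian mixture to the pH signal, and compare red over scatter between groups. Remember that they also differ in growth.

Now rank your promoters by the level and spread of red over scatter.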